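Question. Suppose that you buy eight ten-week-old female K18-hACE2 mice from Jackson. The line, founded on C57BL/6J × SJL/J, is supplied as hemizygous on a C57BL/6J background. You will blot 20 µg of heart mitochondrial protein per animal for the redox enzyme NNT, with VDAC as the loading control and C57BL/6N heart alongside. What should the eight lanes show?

Model answer. Any prediction here would rest on a strain name, applied to a line with two ancestral strains. Backcrossing replaces most of a donor's genome, but chance decides which pieces remain, so a name can be broadly accurate and still be wrong at a given locus.

C57BL/6J has a loss-of-function deletion in Nnt, which invites the answer "eight empty lanes". Yet Jackson-derived K18-hACE2 mice can carry intact Nnt, even throughout a cohort, probably as a legacy of the founding cross. Someone expecting blanks might dismiss a real band as nonspecific and discard a good antibody.

The lanes therefore cannot be predicted until each mouse has been genotyped, direct purchase notwithstanding. Take tissue from all eight and run a PCR that distinguishes the intact and deleted alleles. Expect full-length NNT in the C57BL/6N control and in any mouse with at least one intact copy, and none in deletion homozygotes. Record each result separately from the supplier's description, and label the lanes by genotype.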